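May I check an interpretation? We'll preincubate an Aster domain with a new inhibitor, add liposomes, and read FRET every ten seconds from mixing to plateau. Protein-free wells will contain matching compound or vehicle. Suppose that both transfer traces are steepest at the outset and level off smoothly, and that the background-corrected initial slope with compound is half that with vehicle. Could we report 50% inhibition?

Signal drift caused by the compound is the obvious objection, but your matched blanks account for it. Introducing membranes after the inhibitor has bound raises another possibility, because they can strip a ligand from its target and let activity rebound. That is probably why Aster domains preincubated with excess steroid start slowly and then race ahead, making their initial slopes misleading.

Such a rebound shows itself as a lag followed by acceleration. In the result you describe, you would have watched the entire reaction, and it would never run faster than at the start. These are the traces for which ordinary initial-rate analysis is appropriate.

So yes, use 1 − v(compound)/v(vehicle) with your corrected slopes, and report 50% inhibition at that dose under your stated assay conditions.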